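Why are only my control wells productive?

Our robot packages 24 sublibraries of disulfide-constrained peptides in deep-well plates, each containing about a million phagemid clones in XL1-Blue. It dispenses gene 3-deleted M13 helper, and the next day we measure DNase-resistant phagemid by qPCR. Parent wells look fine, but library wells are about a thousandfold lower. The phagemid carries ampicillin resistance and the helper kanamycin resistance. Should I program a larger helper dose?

I would change the producer strain, since that dose already works for the parent. XL1-Blue has F pili, so released phagemids might enter neighboring cells and spread harmful variants, in a well just as in a flask. That mechanism is unproven, but you can test for suppression by mixing parent and library cells equally and looking for far less than half the parent yield.

Transform F-negative DH5alpha with your helper's DNA and prepare electrocompetent cells. Purify each plasmid pool from helper-free XL1-Blue and electroporate it into them. With T transformants and N equally abundant clones, you retain a fraction of 1 − exp(−T/N), so aim for three million transformants per pool to keep about 95%.

Following recovery, shake overnight at 32°C in 50 µg/mL ampicillin plus 70 µg/mL kanamycin. Check plate yields against a non-baffled flask. Also titer on TG1, because qPCR does not measure infectivity, and sequence pools before and after packaging. Recover selected phage in TG1, but always move their plasmids back into the helper-carrying DH5alpha for production.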